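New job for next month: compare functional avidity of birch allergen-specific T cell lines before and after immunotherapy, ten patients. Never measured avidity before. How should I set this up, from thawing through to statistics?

I'd titrate peptide using intracellular cytokine staining, piloting on spare cells first. Thaw each patient's paired PBMCs together, rest overnight, and expand identically with Bet v 1 for two weeks, adding IL-2 from day five.

Rest the lines without IL-2 for two days. Stimulate 100,000 cells per well with labelled autologous presenting cells and eleven duplicate fourfold dilutions of overlapping peptides from 10 µM, including DMSO and positive controls. Incubate for six hours, adding brefeldin A after two.

Read CD154 alongside IL-5 and IFN-γ, since therapy can shift cytokines independently of avidity. Subtract background, fit four-parameter curves, and flag any without plateaus. EC50 can miss a sensitive minority, so also record the lowest dose giving twice background before subtraction. Bigger responses alone lower this endpoint, so check that any low-dose tail survives scaling to each curve's maximum.

Compare log EC50s by paired t-test, reporting fold change with its confidence interval, and endpoints by Wilcoxon signed-rank test. Ten patients will reveal only fairly large shifts.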